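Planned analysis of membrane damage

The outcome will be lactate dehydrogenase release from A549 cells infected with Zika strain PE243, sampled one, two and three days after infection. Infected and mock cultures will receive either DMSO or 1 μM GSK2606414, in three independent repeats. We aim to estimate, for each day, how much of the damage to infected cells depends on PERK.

Differences from vehicle in these cultures arise under a drug that blocks PERK phosphorylation on all three days and partially reduces IRE1α phosphorylation on the last two. Validating early, or on PERK alone, conceals that second change.

Each day's samples will therefore be blotted for PERK band shift, phospho-IRE1α and total IRE1α. We will scale the phospho-to-total ratio to that day's DMSO mock and compare drug with vehicle. Estimates will be assigned to PERK only on days showing PERK blockade with IRE1α spared. Where both fall, as expected on days two and three, we will label them effects of a treatment reducing both phosphorylation signals.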